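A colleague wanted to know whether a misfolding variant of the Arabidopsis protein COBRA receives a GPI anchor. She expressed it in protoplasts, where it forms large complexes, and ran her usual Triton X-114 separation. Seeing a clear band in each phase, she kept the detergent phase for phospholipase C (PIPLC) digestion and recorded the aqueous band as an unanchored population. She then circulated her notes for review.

Repeat the experiment with the lysate denatured before any phases are separated. Aggregated protein can stay aqueous while anchored, probably because its lipid is buried. Treating the saved detergent phase would miss the very material in question.

Mix 120 µL lysate in 2% Triton X-114 with 120 µL of 6 M guanidine hydrochloride for 45 minutes at room temperature. Add 150 µL of 2% and 1,000 µL of 0.1% Triton X-114 in PBS, warm to 37°C, and spin unchilled. The mixture holds about 0.5 M guanidine, enough to prevent PIPLC cleavage, so remove the aqueous layer thoroughly. Redissolve the roughly 50 µL detergent layer on ice with 550 µL of the 0.1% buffer. Incubate duplicate preparations with and without 8 U PIPLC for 2.5 hours at room temperature, separate again, and blot.

Protein that enters detergent after denaturation and leaves only with enzyme is anchored. The approach has little testing beyond a few mammalian mutants, so include native lysate and an endogenous anchored control, and report a qualitative answer.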